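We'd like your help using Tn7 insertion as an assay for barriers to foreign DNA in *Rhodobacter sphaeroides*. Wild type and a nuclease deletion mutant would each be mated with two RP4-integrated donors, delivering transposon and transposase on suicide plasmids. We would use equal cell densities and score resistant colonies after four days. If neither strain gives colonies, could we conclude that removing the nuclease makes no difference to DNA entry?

Your comparison needs a baseline that the assay can detect. When two conditions both lie below a method's floor, they read alike even if they differ a hundredfold.

Your baseline is triparental Tn7 insertion in the wild type, which can be undetectable even with RP4 in both donors. Two blanks could thus hide a large effect, and you would dismiss the nuclease without having tested it. Colonies also require transposition, so they don't measure entry alone.

We should first get countable numbers from the wild type. Adding a counterselectable pEVS104 helper strain recovers integrants, although it seems to supply nothing new. Pre-expressing tnsABCD from a curable pBBR1 plasmid raises recovery substantially. Please put that plasmid into both recipients and grow them under selection, and we will add the same amount of helper to every mating. Because the helper's mechanism is unknown, any conclusion will apply to those conditions only. We will then compare resistant colonies per viable recipient across several matings, once the wild type is reliably above zero.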